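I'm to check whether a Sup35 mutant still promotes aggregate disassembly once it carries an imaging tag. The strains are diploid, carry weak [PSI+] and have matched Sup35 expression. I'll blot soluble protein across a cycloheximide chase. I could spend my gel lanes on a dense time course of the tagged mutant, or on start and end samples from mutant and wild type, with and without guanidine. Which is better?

The time course is appealing, but every point would describe a single pool with flows in both directions. More points won't tell me which flow has changed. I'm reminded of drugs that stop receptor shedding: immune cells in tumours can show less receptor despite treatment, probably because its production and internalisation shift as well.

My competing flow is monomer joining aggregates, which cycloheximide doesn't stop. I could get a beautifully flat line and blame the tag for inactivating a mutant that works.

So I'll take the second design. In a weak variant, wild-type soluble Sup35 declines, and losing that decline may be the only sign of extra disassembly. I'll run five cultures per strain for about 100 minutes and calculate after/before ratios. The construct passes if its ratio is significantly above wild type's, even without topping 1, and if inhibiting Hsp104 with 3 mM guanidine makes its soluble pool fall again.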